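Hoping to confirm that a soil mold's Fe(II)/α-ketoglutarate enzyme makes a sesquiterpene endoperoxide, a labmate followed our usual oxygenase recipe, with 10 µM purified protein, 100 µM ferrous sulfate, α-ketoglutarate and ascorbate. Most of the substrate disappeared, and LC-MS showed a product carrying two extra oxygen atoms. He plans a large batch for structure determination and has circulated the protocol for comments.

Leave out the ferrous sulfate first, and rely on the iron retained by enzyme purified without chelators. Surplus Fe(II) can turn an endoperoxide into an isomer of identical mass, so he could solve the wrong compound's structure. Use 100 µM iron only in a parallel tube, quench both without acid, and compare retention times. Evidence for this effect is limited, and that comparison tests it for his enzyme. If iron substitutes a new peak of equal mass, scale up without it. If the unsupplemented enzyme is inactive, load it with iron and desalt it.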